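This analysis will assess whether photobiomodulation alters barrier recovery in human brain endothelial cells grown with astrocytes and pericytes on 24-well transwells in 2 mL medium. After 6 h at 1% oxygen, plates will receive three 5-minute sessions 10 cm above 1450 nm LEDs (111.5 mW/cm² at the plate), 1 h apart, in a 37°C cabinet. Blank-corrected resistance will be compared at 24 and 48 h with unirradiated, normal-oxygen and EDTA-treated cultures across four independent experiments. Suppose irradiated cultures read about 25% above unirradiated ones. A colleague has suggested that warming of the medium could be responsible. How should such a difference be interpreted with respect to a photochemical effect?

Water absorbs strongly at 1450 nm, so roughly 95% of the light becomes heat within the first millimetre of medium. Each session delivers about 33 J/cm², or some 60 J per well, enough to warm 2 mL by roughly 7°C before losses. The plastic and air will take some of that, but a rise of several degrees is likely, and the cabinet cannot remove it quickly. Cultures could therefore reach the low 40s three times, while only a small fraction of the light reaches the insert membrane.

The warmth will be gone by 24 h, but heat-shock responses and changes in junctions can persist. None of the planned controls shares this heating, so a 25% increase will be read as an effect of the treatment that cannot be attributed to photochemistry.

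We will log medium temperature near the membrane and add post-hypoxia cultures warmed along the same time course in darkness. If they recover equally well, heat is a sufficient explanation. Only a reproducible advantage over those cultures would support a photochemical contribution.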